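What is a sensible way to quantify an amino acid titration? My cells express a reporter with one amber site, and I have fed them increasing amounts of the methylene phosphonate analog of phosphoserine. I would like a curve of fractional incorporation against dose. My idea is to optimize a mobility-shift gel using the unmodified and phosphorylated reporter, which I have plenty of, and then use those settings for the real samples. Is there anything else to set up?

Set the run time with an analog-containing standard, and keep it short. On Phos-tag gels, that form can lag far behind both of your current standards, even though its higher second pKa suggests weaker binding. By the time phosphoserine separates from serine, the analog band may be too diffuse to measure, so your settings could understate incorporation.

Make the analog standard in E. coli and load all three forms. Starting from 100–120 minutes at 25 mA in an 8% gel, find the briefest run that leaves its band tight and distinct. Serine and phosphoserine can share a band. Use a separate, longer gel if you need them apart.

Next, run your titration with a zero-dose lane, and transfer without trimming the top of the resolving gel. Plot upper / (upper + lower), counting only an upper band that matches the standard and requires the analog. Expect the lower band to persist even at high doses.

The evidence across proteins is thin, so trust your own standards for spacing. Check that the bands collapse together on plain SDS-PAGE, and verify the residue by tandem mass spectrometry.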